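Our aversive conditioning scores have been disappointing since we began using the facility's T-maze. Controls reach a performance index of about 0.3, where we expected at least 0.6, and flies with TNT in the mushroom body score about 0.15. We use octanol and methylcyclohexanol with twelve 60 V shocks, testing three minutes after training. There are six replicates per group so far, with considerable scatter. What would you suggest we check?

My first suspect is shock delivery, followed by odor balance and airflow. Get wild-type flies scoring well before running more TNT groups, because six scattered replicates can't reliably separate 0.15 from 0.3. An afternoon of naive shock and odor avoidance tests should distinguish the first three causes below.

1. Check the shock. Shared grids get dirty, corroded or disconnected, so clean and dry them and measure the voltage at the grid itself. Use pulses of about 1.25 seconds every five seconds during a one-minute odor exposure. Naive flies should strongly avoid an electrified arm. If they don't, try another tube.

2. Balance the odors. Make fresh dilutions in mineral oil, starting around 1:1000 to 1:100 depending on the delivery system. Adjust until naive flies avoid each against air but split evenly between the two. Very different scores from the reciprocal halves suggest imbalance, and each replicate should average both halves.

3. Measure airflow in each arm. Aim for equal flows, commonly 500 to 750 mL per minute, and look for leaking seals or odor-contaminated tubing. With air on both sides, flies should split evenly.

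4. Control the room and handling. Work at about 25°C and 70% humidity under dim red light, since dry air can weaken shock delivery. Use about 100 flies aged two to five days, with no CO2 for at least a day. Leave 45 seconds of air between odors, transfer gently and allow two minutes for the choice.

If those pass, run a Canton-S stock known to learn well alongside your controls, ideally with an experienced user. If only Canton-S performs, outcross your lines to it for five or six generations. If both fail, try another maze. If your controls express inactive TNT (IMPTV), add driver-only and UAS-only flies to this test before outcrossing. The inactive toxin can itself weaken some behaviors, though it may not affect learning with your driver, so take normal performance from flies expressing neither toxin.

Once controls reach about 0.6, collect eight to twelve replicates per genotype, interleaved across days. Include both parental controls, and confirm that the TNT flies avoid shock and both odors normally.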